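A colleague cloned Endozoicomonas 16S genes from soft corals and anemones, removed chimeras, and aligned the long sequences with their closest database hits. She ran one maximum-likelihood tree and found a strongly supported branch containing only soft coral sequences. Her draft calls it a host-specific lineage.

Classify the clones and database hits by copy type before making this claim. Endozoicomonas can carry divergent 16S paralogs, so the branch might represent one gene copy, whatever its support. Define types from recurring differences within complete genomes, and analyze each separately. Around a third of sequences may fall outside the main type. Then require the branch to appear under parsimony, likelihood, and Bayesian inference, which can disagree on two-thirds of splits. The damage from pooling is uncertain, so also mark types on the original tree.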